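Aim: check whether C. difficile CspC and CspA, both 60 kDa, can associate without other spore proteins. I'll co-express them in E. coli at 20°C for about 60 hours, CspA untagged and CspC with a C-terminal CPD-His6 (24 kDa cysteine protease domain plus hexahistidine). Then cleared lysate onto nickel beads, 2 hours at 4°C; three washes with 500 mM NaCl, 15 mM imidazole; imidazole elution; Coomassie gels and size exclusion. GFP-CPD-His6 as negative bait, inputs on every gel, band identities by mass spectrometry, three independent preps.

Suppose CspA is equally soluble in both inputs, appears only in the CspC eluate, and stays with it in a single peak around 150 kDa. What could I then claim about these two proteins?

CspA starts out equally soluble in both lysates and has no affinity tag, so reaching the eluate requires something to hold it through three high-salt washes. Binding to the resin, the hexahistidine or the protease domain should also bring it down with GFP-CPD-His6, which does not happen.

The tag could still contribute to a composite binding surface found only on the CspC fusion. For that to change the conclusion, an unrelated appended domain would have to supply contacts essential to a stable complex while showing no binding on the control bait. That is unlikely. The tag should also remain attached, since its self-cleavage requires inositol hexakisphosphate, which E. coli lacks.

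After elution, the proteins could in principle separate into similarly sized homodimers, or be travelling in a chaperone-bound aggregate. Separate homodimers would not explain the specific capture, however, and aggregates would elute much earlier. A bacterial bridging protein would have to be abundant enough to appear on the Coomassie gel. The single peak instead fits one 84 kDa fusion plus one 60 kDa CspA, totalling 144 kDa.

The result would support the claim that CspC and CspA form a stable, most likely direct complex without any other C. difficile spore protein. Its size is consistent with a 1:1 heterodimer, although exact stoichiometry would need a method such as multi-angle light scattering. It would not establish their affinity or show that they associate within spores.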